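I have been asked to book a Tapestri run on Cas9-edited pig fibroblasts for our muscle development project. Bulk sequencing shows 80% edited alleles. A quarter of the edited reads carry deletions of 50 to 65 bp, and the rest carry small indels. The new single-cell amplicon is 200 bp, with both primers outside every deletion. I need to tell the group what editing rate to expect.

My instinct is to say 80%, but surviving primer sites do not guarantee detection. Droplet assays can substantially undercount deletions over about 40 bp in short amplicons, possibly because the shortened products yield too few reads. Until this amplicon is validated, I will count only the small indels. Multiplying the edited fraction by one minus the long-deletion share gives 0.80 × 0.75, so I will forecast 60% reported editing. Evidence for this bias is thin, so I will compare bulk and single-cell indel lengths from one flask and drop the discount if the long deletions appear in proportion.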